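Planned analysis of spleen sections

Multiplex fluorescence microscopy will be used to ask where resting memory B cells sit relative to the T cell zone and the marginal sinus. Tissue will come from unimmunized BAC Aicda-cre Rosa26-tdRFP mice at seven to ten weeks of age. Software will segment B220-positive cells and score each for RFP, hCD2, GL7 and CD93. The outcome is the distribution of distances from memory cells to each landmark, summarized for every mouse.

Mapping all RFP⁺ B cells that lack hCD2, GL7 and CD93 could largely reproduce the distribution of naive cells. Precursors can trigger the reporter as they develop, and they remain fluorescent after maturing and settling in follicles.

Part of each spleen will therefore go to flow cytometry before fixation. The analyst will divide percent labeling in T2 cells by percent labeling in mature non-germinal-center cells. A result near one suggests that development accounts for most red mature cells, if labeling is constant and survival is unaffected. Published experience is mixed, so this check is required for each age and line imaged.

Sections will also be stained for CD3, CD138, IgM, IgD, IgG and IgA. A red cell meeting the original criteria will enter the main map only if it is CD3⁻CD138⁻IgM⁻IgD⁻ and shows a switched isotype. Unswitched cells will be mapped separately only where CD73, CD80 or PD-L2 can be scored and marginal zone B cells excluded by phenotype. We will acknowledge the true memory this misses, and image more sections if cells are rare.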